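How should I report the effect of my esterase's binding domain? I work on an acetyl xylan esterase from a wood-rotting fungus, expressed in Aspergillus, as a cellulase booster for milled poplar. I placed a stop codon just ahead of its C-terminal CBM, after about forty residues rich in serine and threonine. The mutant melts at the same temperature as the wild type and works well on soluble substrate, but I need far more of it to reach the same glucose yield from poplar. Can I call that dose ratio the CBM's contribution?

Best answer: You need one more construct first. Your mutant ends in forty residues of linker that Aspergillus has probably glycosylated. A leftover segment like that can drag performance on biomass below that of the catalytic core alone, making the CBM look several times more valuable than it is. Nonspecific sticking is one explanation, though it is unproven. Your controls cannot exclude the problem, because an affected protein can be stable and fully active on soluble material.

1. Express the core alone in the same Aspergillus strain. Use a homologous structure or model to locate its last helix, and put the stop a few residues downstream, ahead of the Ser/Thr stretch. Resist trimming closer, because clipping that helix may destabilize the protein.

2. Get melting temperatures for all three forms and work well beneath the lowest. Lengthen the core slightly if it does not survive assay conditions.

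3. Compare activity per mole on acetylated xylan and on poplar. Load by moles throughout.

4. Titrate each form into unchanged cellulases across a hundredfold range or more, with replicates and plenty of low doses. Read off the dose D giving equal glucose at one time point. Do this for several yields and attach error estimates, since flat curves exaggerate dose differences.

5. Compute D(core)/D(wild type), the net gain from CBM plus linker, and D(current mutant)/D(core), the effect of the leftover linker.

Your present ratio is those two multiplied together. If the second is about one, your original reading stands. If it is clearly larger, headline the first and give both. Neither perfectly isolates the CBM, as a linker with a loose end may act differently from a tethered one.

Experience varies between labs, and your linker could be harmless or even useful. Test it at the solids loading you care about, since CBM benefits can fade at high solids.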